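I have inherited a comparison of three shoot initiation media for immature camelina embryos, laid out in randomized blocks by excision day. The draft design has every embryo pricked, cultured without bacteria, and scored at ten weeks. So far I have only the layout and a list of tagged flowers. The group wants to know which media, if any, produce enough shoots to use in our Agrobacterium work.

My first thought is to drop any medium that falls short in clean culture, since infection should only make things worse. But that assumption is unsafe for these embryos. Inoculating them after pricking can give two to three times the shoots that pricking gives, so I could discard a perfectly usable medium. Adding an intact, inoculated control would not warn me, because the boost depends on wounding.

I will cross each medium with pricking and live inoculation, giving four treatments, and add a pricked group dipped in bacteria-free inoculation medium. Each combination gets one dish of 20 embryos on each of at least three excision days. If embryos run short, pricking plus inoculation takes priority. After co-cultivation, everything gets 150 mg/L Timentin and no hygromycin.

I will analyze shoots per starting embryo by dish, with day as a block, and judge each medium on its pricked, inoculated yield. The effect is only thinly documented and might come from handling, so I will measure it on each medium instead of multiplying the clean counts.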